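How much can one label vouch for? When cultured cells receive three or more mixed plasmids, one fluorescent marker is often taken as proof that all are working. For unknown reasons, many marked cells fail to express the full set, so fully equipped cells are overcounted.

In mouse hearts shortly after a heart attack, a reporter for fibroblast activation leaves most activated cells dark, probably because it trails the protein it represents. The "inactive" fraction is therefore full of active cells. In both cases, a tool is credited with more reach than it has.

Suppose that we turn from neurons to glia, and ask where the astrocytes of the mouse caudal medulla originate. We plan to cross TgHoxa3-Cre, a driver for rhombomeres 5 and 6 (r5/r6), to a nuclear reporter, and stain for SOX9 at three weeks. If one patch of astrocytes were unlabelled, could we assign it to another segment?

That assignment assumes the label reaches every member of a lineage, and wherever reach falls short, the missed members pass for outsiders. The driver is trusted like the single plasmid marker, and the blank patch corresponds to the dark fibroblasts. We could wrongly rule out an r5/r6 contribution.

Only mapping can tell where a driver stops. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, whereas MafB-Cre covers all of r6. This produces false negatives in neurons, and should be suspected in astrocytes. Cross both lines and Egr2-Cre, which marks r3 and r5, separately to the same reporter. At E11.5, locate the r5/r6 border with Egr2-Cre and map the other two caudal limits. Then score the astrocytes. Label from MafB-Cre alone would suggest caudal r6, provided that they don't switch on Cre later. Assign the patch elsewhere only if MafB-Cre, with its coverage verified, also leaves it blank.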